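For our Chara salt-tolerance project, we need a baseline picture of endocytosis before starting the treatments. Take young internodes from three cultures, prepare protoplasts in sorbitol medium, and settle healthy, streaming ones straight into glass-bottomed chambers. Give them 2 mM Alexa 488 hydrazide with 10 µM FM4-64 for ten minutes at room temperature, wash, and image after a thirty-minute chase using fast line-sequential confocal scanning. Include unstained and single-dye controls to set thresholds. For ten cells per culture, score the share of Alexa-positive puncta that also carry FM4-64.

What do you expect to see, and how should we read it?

I expect many FM4-64 puncta and rather few Alexa ones. FM4-64 concentrates in membrane, whereas a vesicle 100 nm across holds only about six hundred Alexa molecules even at 2 mM. During the chase, that fluid can collect in endosomes, return to the medium, or disappear by dilution into the vacuole. The Alexa puncta that remain should mostly carry FM4-64, since the fluid entered wrapped in labeled membrane.

But I can get the same overlap without endocytosis. The protoplasts go straight into the chambers, so wall remnants and contents from ruptured internodes may come along. A hydrazide can react with aldehydes on that material and survive washing, while FM4-64 stains any associated membrane. Surface pockets left by shrinkage could also hold both dyes. Those signals should lie at the perimeter, however, while internal vesicles should often travel with the stream.

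The spilled cytoplasm troubles me more. An internode is one enormous cell, and when it breaks, its endoplasm can round into droplets bounded by membrane derived largely from the tonoplast. These can keep moving internally and exclude dye, so they could pass as healthy protoplasts. I cannot tell how common they will be, but scoring them would describe the wrong membrane, reproducibly, in all three cultures. By comparison, chloroplast fluorescence and bleed-through are covered by the controls, and fast line-sequential scanning should keep moving puncta aligned between channels.

I will keep the labeling and chase, but watch the preparation and use only protoplasts seen to retract from the wall and emerge intact with their cortical chloroplast layer. In those, I will take short time series and score only puncta moving within the cytoplasm. High overlap will then support shared uptake of fluid and membrane in sorbitol-treated protoplasts. It will not measure the rate of endocytosis, which could change greatly under salt while that percentage stays the same.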